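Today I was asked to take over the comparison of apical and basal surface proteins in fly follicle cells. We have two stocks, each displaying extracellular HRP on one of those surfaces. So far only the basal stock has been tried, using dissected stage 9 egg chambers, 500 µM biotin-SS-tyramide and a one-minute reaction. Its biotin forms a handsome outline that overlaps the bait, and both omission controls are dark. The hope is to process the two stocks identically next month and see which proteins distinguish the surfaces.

That outline tells me less than I would like. Under these conditions the basement membrane can take most of the label wherever HRP sits, so a basal bait looks right regardless. The likely reason is that surplus radicals exhaust local targets and drift on to the matrix. Dark controls don't help, because this also requires HRP and tyramide. I could end up purifying much the same matrix from both stocks.

The apical stock is my real test. I'll co-stain its bait and biotin, scan the full thickness of the epithelium and measure the gap between peaks. A gap of several micrometres, with a faint apical surface, would tell me to make fewer radicals.

The main job is therefore a dilution series at 500, 50, 40, 20 and 10 µM. Every tube gets 30 minutes with substrate and one minute with 1 mM peroxide. For dissected chambers I expect to need roughly 10–20 µM. If low doses prove erratic, I can try stopping the 500 µM reaction at 15 seconds.

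For each cell, I'll take R = (apical biotin − background) / (basement membrane biotin − background). The winning condition needs a high R, peaks that line up and detectable signal on separate days. That gives me a starting dose for the basal stock's own series, though overlap alone can't validate that one.

To find out whether distant label really is on matrix, I'll give some labelled, fixed chambers 30 minutes in 0.05% collagenase. The outline should go, and I'll increase laser power to look for what remains near the bait.

If we scale up with whole ovaries, I must titrate afresh, probably around 40–80 µM. All these figures rest on sparse imaging, without proteomic confirmation, so nothing goes to the facility until I have seen biotin on the bait in the exact preparation we will submit.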